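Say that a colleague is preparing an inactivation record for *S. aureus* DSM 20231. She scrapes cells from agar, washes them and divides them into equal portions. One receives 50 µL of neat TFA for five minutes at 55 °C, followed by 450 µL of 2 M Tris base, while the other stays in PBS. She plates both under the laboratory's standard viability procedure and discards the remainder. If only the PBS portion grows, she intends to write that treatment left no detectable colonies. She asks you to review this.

Her procedure and her proposed wording are both sound. The known drawback of TFA with plate cultures of this strain appears when the lysate is digested for mass spectrometry. There it produces something like a third of the peptide identifications obtained after bead-beating, and an empty plate is no assurance of a well-covered proteome.

Her samples, however, go onto agar and then into the waste. The only quantity she reports is a colony count, and plating measures that directly. Whatever lies behind the lower peptide numbers, it has no bearing on this record. TFA under these conditions does leave no detectable colonies of this strain, and growth from the PBS portion will show that she started with living cells and that the medium supports them.

Her sentence also claims just what she will have observed. She has no reason to bring in a bead mill or add a mass spectrometry run. She should carry out the work as written and, if the plates read as anticipated, enter that conclusion in the record.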